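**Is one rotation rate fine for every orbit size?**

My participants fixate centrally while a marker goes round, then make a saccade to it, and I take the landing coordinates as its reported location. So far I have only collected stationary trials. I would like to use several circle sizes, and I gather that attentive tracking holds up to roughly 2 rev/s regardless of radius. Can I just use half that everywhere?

**Best answer:** No, even half is too fast. Saccades end well inside the circle at rates attention handles comfortably, and the loss appears to grow with speed along the path, 2πRf.

Decide what amplitude-to-radius ratio you can tolerate. Ratios of 0.90, 0.85 and 0.80 allow roughly 9, 20 and 31°/s. Divide your chosen speed by each circumference in degrees. For 0.85, that means about 3.2/R rev/s, so bigger circles must turn more slowly.

The undershoot is better established than this scaling, so pilot around each limit with no acceptance window hiding short landings.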